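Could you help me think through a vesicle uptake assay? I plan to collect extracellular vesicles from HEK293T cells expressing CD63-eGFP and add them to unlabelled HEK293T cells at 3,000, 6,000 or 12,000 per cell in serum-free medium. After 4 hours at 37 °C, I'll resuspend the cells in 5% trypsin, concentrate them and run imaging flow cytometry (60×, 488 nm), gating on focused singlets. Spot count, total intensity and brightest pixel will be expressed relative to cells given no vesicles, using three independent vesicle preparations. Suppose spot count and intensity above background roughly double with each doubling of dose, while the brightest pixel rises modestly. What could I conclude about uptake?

CD63-eGFP marks the vesicle membrane, and as vesicles are endocytosed they collect in compartments that appear as spots. At 60×, one spot may contain several vesicles. Spot count therefore tracks labelled compartments, total intensity tracks accumulated material, and the brightest pixel reflects the most heavily loaded spot.

Vesicles stuck to the outside would fluoresce too, but trypsin removes much of that material, and four hours at 37 °C allows ample endocytosis, so the remaining signal should be mostly internal. Do check the concentration in your protocol, since 0.05–0.25% is usual.

If all three preparations show your pattern, you could conclude that uptake is roughly proportional to dose, with no sign of saturation between 3,000 and 12,000 vesicles per cell. The modest rise in the brightest pixel suggests that extra vesicles mainly populate more compartments, with each becoming only slightly fuller. This describes net accumulation at four hours, since eGFP fades as it is acidified and degraded. Cargo delivery to the cytosol would be a separate measurement.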